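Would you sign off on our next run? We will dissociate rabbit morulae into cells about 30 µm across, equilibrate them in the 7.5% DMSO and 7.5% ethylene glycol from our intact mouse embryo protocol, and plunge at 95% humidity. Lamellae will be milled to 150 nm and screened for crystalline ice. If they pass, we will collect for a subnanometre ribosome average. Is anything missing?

Your acceptance test can fail in only one direction. It will tell you if there is too little additive, but enough and far too much look alike. Under such a test, an amount carried over from a bulkier sample can survive indefinitely, even when it degrades the measurement.

Your dose comes from embryos over twice the diameter of these cells, which probably cool faster and need less. Any surplus lowers the contrast of ribosomes against the solvent and makes them harder to align. I suspect that your grids would pass, and that you would then need more particles than necessary, though I can't say how many more.

I'd add a downward titration before the main run. Mouse blastomeres of about 35 µm vitrify reliably in 2.33% of each agent, roughly a third of the intact-embryo dose, but not in 1.75%. That is only a starting point for rabbit cells, so try final concentrations of 1.75%, 2.33% and 3.5% each, with your present recipe as a reference. For the middle condition, use 3 minutes at 1.75% followed by 3 minutes at 2.33%. Keep the cells apart, because close neighbours are hardest to vitrify. Inspect several lamellae per condition, compare contrast at matched thickness and defocus, and collect with the weakest mixture that consistently gives vitreous ice.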